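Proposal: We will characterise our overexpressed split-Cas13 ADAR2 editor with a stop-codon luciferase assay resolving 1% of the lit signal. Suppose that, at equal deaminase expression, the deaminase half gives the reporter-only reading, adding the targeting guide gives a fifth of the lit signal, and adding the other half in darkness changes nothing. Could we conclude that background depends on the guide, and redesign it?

Review: Blaming one component presumes that the others are quiet, and supposedly eliminated enzymes often aren't. A filtered-out sugar-converting enzyme can still distort a later assay, probably through trace carryover. Similarly, abundant hyperactive ADAR2 can repair reporters unguided, leaving guide redesign largely futile.

For that explanation to hold, the deaminase half must raise the signal by itself. In your scenario it matches complete absence, at the working expression level, in a sufficiently sensitive assay. Your conclusion would follow. Go ahead and vary spacer length and mismatch position, choosing the best light-to-dark ratio with adequate editing.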